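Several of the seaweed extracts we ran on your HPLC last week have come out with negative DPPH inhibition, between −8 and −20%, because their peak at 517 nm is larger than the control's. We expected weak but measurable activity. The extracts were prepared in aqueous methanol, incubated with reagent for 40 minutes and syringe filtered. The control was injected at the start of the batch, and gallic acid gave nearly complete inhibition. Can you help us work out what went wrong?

The likeliest problem is a control that read too low, since an extract cannot create more DPPH. Gallic acid would give nearly complete inhibition even against a faulty control. I would check these in order:

1. The control may not have matched the samples. DPPH is poorly soluble in water and can precipitate or stick to filters, so differences in solvent or filtration matter. Make the control with the same volume of extraction solvent and compare filtered and unfiltered portions. If they differ, centrifuge everything instead.

2. The response may have risen during the batch, through methanol evaporation or a low first injection. Plot area against injection order and look for a climb. Use tight caps, two conditioning injections and a control of matching age every five samples.

3. A seaweed pigment may coelute with DPPH, as carotenoids such as fucoxanthin can absorb at 517 nm. Inject extract without reagent. If a peak appears there, subtract its area or adjust the gradient to separate it.

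The quickest test is one short sequence of matched control, unfiltered control, the worst extract alone, that extract with DPPH, and the control again.

Last week's values need repeating. Include extracts at two and five times the concentration, so that weak activity clears the scatter. If inhibition still stays within control variation, report no detectable activity at the highest concentration tested.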